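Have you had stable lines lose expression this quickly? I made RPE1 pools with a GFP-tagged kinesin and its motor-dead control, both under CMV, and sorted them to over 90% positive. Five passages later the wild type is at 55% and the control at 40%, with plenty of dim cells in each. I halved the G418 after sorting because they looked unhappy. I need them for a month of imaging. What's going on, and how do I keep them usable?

That speed is common in pools. Most likely CMV is silencing while low expressers outgrow the rest, helped by the reduced G418. The control may drop faster because motor-dead kinesins can impair division.

Re-sort for matched, low to moderate GFP, freeze plenty of vials immediately, and thaw a fresh one every week or two, imaging within three passages. Restore the G418, but test it on parental cells, since RPE1 can be fairly tolerant and resistance doesn't guarantee GFP expression.

If overnight sodium butyrate revives GFP in a spare well, silencing is contributing. Should the pools still fade too quickly, remake them with EF1α or PGK, or use a doxycycline-inducible promoter if the bright cells arrest or die.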